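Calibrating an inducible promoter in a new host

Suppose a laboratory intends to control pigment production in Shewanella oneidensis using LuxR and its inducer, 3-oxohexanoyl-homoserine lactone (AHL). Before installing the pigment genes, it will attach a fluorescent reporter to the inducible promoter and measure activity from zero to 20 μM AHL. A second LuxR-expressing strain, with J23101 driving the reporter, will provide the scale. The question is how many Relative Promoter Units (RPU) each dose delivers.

Most people would first put both strains through the same dilution series, expecting any side effects of the inducer to cancel. Cancellation, however, requires both promoters to be affected in proportion. In E. coli, LuxR plus AHL represses J23101 while sparing many other promoters. The loss is about three quarters at 20 μM, enough to inflate RPU four- to fivefold, and is smaller at 10 nM to 1 μM.

This is established for TOP10 cells in supplemented M9 with a low-copy red reporter and strong LuxR expression. In Shewanella, it is a reason to check any reference exposed to both components. Keeping them apart is simpler and requires no advance testing.

1. Construct the two reporters with the same backbone, fluorescent protein, ribosome binding site and promoter-reporter junction.
2. Where the reporter plasmid carries the LuxR cassette, measure both constructs uninduced, with and without it. In E. coli the cassette alone can halve a susceptible promoter's output from a medium-copy plasmid. Try including it in both, which compensates provided that the two outputs fall proportionally.
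3. Add AHL to the test cultures only, and add plain solvent to the reference. This is the decisive step.
4. Record fluorescence F and optical density OD, subtract backgrounds, and average S = (dF/dt)/OD over exponential growth.
5. Compute RPU = S(test at each dose)/S(reference in solvent).

A laboratory that needs a dosed, LuxR-containing reference should first compare it in solvent and at the highest dose, beside an unaffected promoter handled identically. PlacIQ, which is spared in the E. coli conditions above, is a reasonable candidate. A decline confined to the reference shows specific repression. A decline in both suggests a global effect, which a fixed denominator will not repair, and no decline means matching is acceptable at that dose.

The pigment calibration has no such need. Scale the entire series to one solvent-only reference, and record its LuxR and AHL status with the curve.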